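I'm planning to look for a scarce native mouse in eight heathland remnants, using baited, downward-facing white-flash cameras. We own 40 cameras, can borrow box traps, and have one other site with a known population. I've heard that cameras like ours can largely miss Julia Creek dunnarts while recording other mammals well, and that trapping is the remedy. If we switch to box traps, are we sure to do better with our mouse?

No, although you can find out before committing. In one Queensland grassland, outside rat plagues, seldom-rebaited cameras of that type confirm the dunnart on the order of ten times less often per night than freshly baited traps. Yet they beat traps for long-haired rats, and outcomes also vary from lab to lab. Your mouse could go either way.

Borrow the traps and take both devices to your known population. Alternate them in short blocks, renewing bait on the same schedule. For each, divide independent records of your mouse by working device-nights to get p, scoring uncertain photographs first as misses and then as hits. Leave other rodents out of the count.

A 95% chance of detection takes ln(0.05)/ln(1 − p) device-nights per remnant. Recalculate with the lower Poisson limit on the count, and allow more for sparse populations. Blanks from less effort should be reported as inconclusive, with their detection probability.

Keep your cameras for now. Survey the remnants with whichever device finds the mouse more often, or with the cheaper one if they tie.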